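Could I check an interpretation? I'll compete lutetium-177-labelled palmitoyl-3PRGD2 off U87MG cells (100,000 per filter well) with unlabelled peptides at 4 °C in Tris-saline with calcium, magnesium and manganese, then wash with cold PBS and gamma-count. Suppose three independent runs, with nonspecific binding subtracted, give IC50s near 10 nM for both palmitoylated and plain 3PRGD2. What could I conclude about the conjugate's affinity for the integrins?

The palmitoyl tail is what could make your two competitors behave differently. It can stick to tubes, plates and filters, lowering the free concentration, or enter cell membranes, enriching the peptide near integrins. Subtracting nonspecific counts corrects neither effect. However, one chain on a large, hydrophilic PEGylated peptide should partition modestly, and micelles are implausible at 10 nM. To hide a severalfold affinity loss, membrane enrichment would have to cancel it almost exactly, which is unlikely.

Albumin would also bind the tail, but your buffer has none, so you are measuring receptor binding without that competing equilibrium. That suits your question, although apparent potency in blood will probably be lower.

The other steps should treat both competitors alike. The cold suppresses internalisation, and although PBS removes the supporting cations and could strip some tracer, both curves use the same tracer and wash.

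You could conclude that palmitoylation leaves apparent affinity for U87MG integrins, chiefly αvβ3, essentially unchanged, within your assay's precision. Report 10 nM as an IC50 in albumin-free, manganese-containing buffer, since manganese favours the high-affinity conformation and conversion to Ki requires the tracer's concentration and Kd.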